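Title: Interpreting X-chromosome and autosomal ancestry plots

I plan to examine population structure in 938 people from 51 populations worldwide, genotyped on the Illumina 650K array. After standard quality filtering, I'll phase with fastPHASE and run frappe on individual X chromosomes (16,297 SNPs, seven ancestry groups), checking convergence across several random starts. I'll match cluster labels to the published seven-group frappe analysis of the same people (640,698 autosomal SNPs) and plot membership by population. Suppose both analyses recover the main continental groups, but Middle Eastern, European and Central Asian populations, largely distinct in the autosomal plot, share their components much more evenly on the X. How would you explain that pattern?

My first thought is that women might have moved between these regions more than men, since the X spends two-thirds of its history in females. But I need to ask whether the two plots would look alike even without any sex bias.

The X analysis has about one-fortieth as many SNPs, and each unit being assigned is one haplotype instead of a diploid genome. If sampling error scales with the square root of the number of alleles observed, the X estimates are roughly six to nine times noisier, and linkage makes that only an approximation. Continental differences are large enough to survive this. Middle Eastern, European and Central Asian populations differ by an FST of only about 0.01 to 0.03, so their separation should be among the first to go. When frappe cannot distinguish components well, it divides membership among them, and population averages look evenly shared. Agreement across random starts would show that the fit is stable, without supplying the missing information.

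I also wonder about phasing errors, but male X chromosomes need no phasing, and switches between a woman's two haplotypes should barely move population averages. The X's smaller effective population size should increase differentiation, but only by roughly a third, far too little to offset the loss of data.

So I would explain the pattern as most likely reflecting the lower resolution of a single chromosome, and I would not infer female-biased migration from it. To check, I would run phased autosomes of similar SNP number and genetic length, such as chromosome 16, through the same pipeline, matching the number of haplotypes. I expect the same three regions to blur. Only if the X were more mixed than a range of these matched autosomes, with support from X versus autosomal FST after allowing for effective size, would I pursue a sex-specific explanation.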